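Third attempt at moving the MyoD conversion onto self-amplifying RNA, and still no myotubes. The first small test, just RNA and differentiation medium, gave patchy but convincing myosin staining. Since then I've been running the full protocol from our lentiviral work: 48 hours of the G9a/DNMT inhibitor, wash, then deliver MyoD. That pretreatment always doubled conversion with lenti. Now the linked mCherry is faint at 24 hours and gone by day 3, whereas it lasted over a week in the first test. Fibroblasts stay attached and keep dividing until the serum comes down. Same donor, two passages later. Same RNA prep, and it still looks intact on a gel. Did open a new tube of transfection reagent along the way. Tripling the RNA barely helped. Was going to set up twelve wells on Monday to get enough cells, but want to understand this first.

My best bet is the pretreatment, so I'll drop it. G9a/DNMT inhibition can derepress endogenous retroelements, whose double-stranded RNA triggers an interferon response that may outlast the wash. I'm probably delivering a replicon into cells already primed to block its translation and replication. That fits the early loss of mCherry, the failure of extra RNA, and the success without drug. Lenti doesn't depend on RNA replication, so the chromatin benefit could win out there. Here, losing the replicon leaves no MyoD for the drug to help, so twelve treated wells could easily give nothing.

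The new transfection reagent comes second, although poor delivery alone should give fewer positive cells, with those few staying bright. RNA deterioration is third, since a gel can miss modest damage to a long transcript. Two extra passages are unlikely to matter in cells that still divide well.

I'll use Monday's wells for a comparison instead of scaling up, starting the 48 hours on Saturday or transfecting on Wednesday. In duplicate, at the original RNA dose, I'll run vehicle, inhibitor, and inhibitor plus 1 µM ruxolitinib from the start of pretreatment onwards. Another pair gets vehicle with a different tube of reagent. The last four wells, two vehicle and two treated, get harvested at transfection time for IFIT1, OAS1 and MX1 qPCR. I'll image mCherry on days 1, 3 and 7, then stain for myosin.

If vehicle works and treated cells fail with those genes raised, that's my answer, and ruxolitinib rescue would confirm interferon signalling. If only the other reagent works, I'll replace the tube. If everything fails, I'll check delivery with a modified GFP mRNA, then make fresh replicon and thaw earlier cells.

For better yield, I'll try B18R at about 200 ng/mL from transfection, and switch to 2% horse serum near confluence once mCherry is strong. Any ruxolitinib comes out then, since JAK signalling also affects myogenesis. Giving the inhibitor after transfection could still shut down the replicon, so if I really need it, I'll return to lenti. Modified MyoD mRNA is another option, but I'd pilot it first, since interferon could suppress its translation too.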